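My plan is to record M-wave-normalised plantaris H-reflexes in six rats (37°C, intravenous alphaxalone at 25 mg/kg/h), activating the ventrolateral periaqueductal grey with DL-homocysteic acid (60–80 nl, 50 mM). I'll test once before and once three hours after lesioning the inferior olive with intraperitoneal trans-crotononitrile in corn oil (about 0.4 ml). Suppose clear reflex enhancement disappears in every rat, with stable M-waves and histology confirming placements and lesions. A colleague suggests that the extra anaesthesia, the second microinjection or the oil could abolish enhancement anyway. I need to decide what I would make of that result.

Any of your colleague's alternatives would have to erase a clear response in all six rats. Alphaxalone's half-life in rats is roughly tens of minutes, so a steady infusion should plateau within an hour or two, with little further accumulation. M-waves only establish peripheral stability, but comparable baseline H-reflexes and anaesthetic depth would argue against central depression or a ceiling.

The injections are also weak candidates. Each microinjection delivers just 3–4 nmol and acts for minutes, against three hours of recovery, so lasting desensitisation or destruction is unlikely, particularly if the site looks intact. The oil, roughly 1–1.5 ml/kg, is an ordinary, slowly absorbed vehicle dose.

Crotononitrile itself is systemic, so an action outside the olive is the more relevant limit on interpretation. General toxicity sufficient to abolish enhancement would probably also disturb baseline reflexes or vital signs, which you can check in your records.

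I would attribute the loss to the treatment and read it as good support for the enhancement depending on an intact olivocerebellar system, without claiming that the olive directly relays the signal. A few oil-only, time-matched rats would answer your colleague formally, and I would expect their enhancement to persist.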